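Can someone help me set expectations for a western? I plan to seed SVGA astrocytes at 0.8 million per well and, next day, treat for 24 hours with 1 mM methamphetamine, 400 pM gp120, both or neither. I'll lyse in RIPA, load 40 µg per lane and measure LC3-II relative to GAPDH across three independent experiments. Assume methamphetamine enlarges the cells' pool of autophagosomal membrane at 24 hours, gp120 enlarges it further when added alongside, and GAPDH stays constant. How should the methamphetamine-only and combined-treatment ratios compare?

LC3-II forms when cytosolic LC3-I is conjugated to phosphatidylethanolamine on autophagosomal membranes. It runs ahead of LC3-I, at roughly 14 to 16 kDa, and RIPA extracts it well. Its band therefore tracks how much of that membrane the cells contain at lysis, and with GAPDH constant, the ratio follows the same quantity.

LC3-II is also degraded in lysosomes, so could a stronger band come from blocked clearance? It could, particularly with a weak base such as methamphetamine at 1 mM. That would matter if you were inferring the rate of autophagy from the band. Your question starts from a larger membrane pool, however, and that pool carries more LC3-II whether it grew through faster formation or slower removal. Either route gives the same ordering on your blot.

The combined treatment should therefore give a higher LC3-II/GAPDH ratio than methamphetamine alone, and both should exceed the untreated control. Your assumptions don't fix the size of the gap or tell you what gp120 alone will do.

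Run all four conditions from each experiment on the same gel, using about 15% acrylamide and 0.2 µm PVDF to resolve and retain the small band. Keep exposures in the linear range, especially for GAPDH at 40 µg per lane, and compare the two ratios within each of the three experiments. You can report the expected difference as greater LC3-II accumulation with the combination.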